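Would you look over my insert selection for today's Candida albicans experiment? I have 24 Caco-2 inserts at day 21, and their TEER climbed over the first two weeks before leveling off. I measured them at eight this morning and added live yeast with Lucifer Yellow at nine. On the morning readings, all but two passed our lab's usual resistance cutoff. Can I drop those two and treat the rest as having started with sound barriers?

Yes, you can apply your cutoff as usual. TEER becomes misleading once live yeast are on the monolayer, when it tends to drift upward for about six hours whether or not the junctions are holding. You took your readings an hour before the yeast went in, so they reflect the epithelium itself. The earlier climb and plateau are what you would expect from maturing Caco-2 cells.

For your records, take each eight o'clock value, subtract the cell-free insert's resistance, and multiply by the growth area. Confirm that your cutoff is expressed in the same units. Exclude the two failures and note that they missed a criterion based on measurements made before treatment. Then check that the treated and control groups still have enough replicates and similar starting values. The accepted inserts need no further qualification.

Carry on with the dye measurements you have started, reading hourly for at least seven hours and comparing the gain in basal fluorescence with that of your controls. Those will tell you what happened to the barrier after nine o'clock.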